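Neutrophil assays are meant to show how well a cow's white cells can fight infection. I read today that these cells start dying within hours of bleeding, even in the refrigerator. Blood held all day gives a weaker response, so unequal delays can masquerade as treatment effects.

I also read about making the enzyme ACE2 in insect cells. It loses its purification tag in the culture medium, probably by its own action, so that good expression looks poor. Inhibitors added at harvest come too late.

Both materials go on changing while the experimenter is counting on them to keep.

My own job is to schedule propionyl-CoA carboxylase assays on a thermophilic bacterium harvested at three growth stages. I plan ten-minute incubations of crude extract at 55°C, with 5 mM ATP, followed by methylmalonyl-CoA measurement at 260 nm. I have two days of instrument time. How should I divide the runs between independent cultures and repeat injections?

Before counting runs, I notice that my analyte spends minutes among things that can consume it. That gives a bias, which no replication averages away. The thioester is as mortal as the neutrophils, but the timing resembles ACE2: loss happens during production, so prompt injection cannot undo it. If its half-life were one minute, I would see only about 14% of what was made, and might spend both days comparing baselines.

In hot crude extract, hydrolysis can keep methylmalonyl-CoA from accumulating even when nothing metabolizes it onward. My first runs should therefore seek its free acid. I'll pilot one extract with 40 mM [¹³C]bicarbonate at 0, 5 and 10 minutes, in complete, no-ATP and no-propionyl-CoA mixtures. Those nine samples get dried, silylated and examined for [¹³C]methylmalonate by GC-MS, with natural isotopes subtracted. I'll allocate the remaining runs to independent cultures once I have calibrated recovery and accounted for leftover thioester and downstream products.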